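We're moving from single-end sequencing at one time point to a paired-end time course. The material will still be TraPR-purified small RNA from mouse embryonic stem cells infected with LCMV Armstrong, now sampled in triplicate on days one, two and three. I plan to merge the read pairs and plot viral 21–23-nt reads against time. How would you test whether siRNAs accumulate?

Draw the curve twice, with and without reads that start at a segment terminus with a non-templated 5′ G. Such libraries contain plenty of 21-nt terminal reads, and paired-end sequencing will capture them too. Their accumulation could look like a growing siRNA response.

Align merged 18–32-nt inserts to mouse plus complete viral segments, permitting soft-clipping and counting up to three clipped bases toward length. Check whether the reference already has the extra G, and look for a trailing C in reverse-strand records. Count each insert once and normalize per million 18–32-nt inserts.

For every day and replicate, compare counts, length peaks and phasing both ways. Examine each strand's terminal 100 nt as well as the whole segment. A pile at the terminus needs further 22-nt steps inward before its phasing supports dicing.

The comparison reveals whether the trend depends on these reads. It leaves open whether they are decay products or real siRNAs, and removal isn't proven to improve accuracy. Publish both curves if your interpretation changes, and otherwise use the ordinary one.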